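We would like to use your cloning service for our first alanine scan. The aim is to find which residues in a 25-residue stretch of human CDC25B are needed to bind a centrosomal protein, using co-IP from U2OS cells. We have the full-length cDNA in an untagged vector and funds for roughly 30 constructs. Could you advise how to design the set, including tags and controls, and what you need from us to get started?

I would scan the stretch in blocks first, then resolve the hits to single residues, since single changes can miss a site held by several weak contacts. Keep everything in full-length CDC25B with an N-terminal 3xFLAG tag, or GFP if you also want to image centrosomes live.

1. Make five controls: tagged wild type, tag-only vector, a deletion of all 25 residues, a catalytically inactive mutant and S323A, which removes the main inhibitory 14-3-3 site.
2. Cover the stretch with eight blocks of three or four alanines, leaving native alanines unchanged.
3. Spend about ten constructs on singles within the blocks that lose binding.
4. Reserve six for pairing hits with S323A, ahead of combinations or other phosphosite variants.

If you can only order once, 25 singles plus the controls also fit, though hits stay provisional until paired with S323A. Either way, test wild type against the deletion first to confirm that the co-IP can detect a loss.

Excess CDC25B drives premature mitosis, so express modestly and harvest at about 24 hours. If the inactive mutant binds normally, it makes a gentler background for the scan. Normalise recovered partner to precipitated bait across three experiments, and check the localisation of hits, since disrupting nuclear transport or 14-3-3 binding can reduce co-IP indirectly. Increased inhibitory phosphorylation might do the same, so blot the precipitates for phospho-Ser323. If it rises and the double mutant binds like S323A alone, the residue probably acts through regulation.

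To start, please send a few micrograms of plasmid, its map and sequence, the isoform and residue boundaries (numbering, including Ser323, differs between isoforms), your preferred tag, and the partner's identity and how you detect it.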